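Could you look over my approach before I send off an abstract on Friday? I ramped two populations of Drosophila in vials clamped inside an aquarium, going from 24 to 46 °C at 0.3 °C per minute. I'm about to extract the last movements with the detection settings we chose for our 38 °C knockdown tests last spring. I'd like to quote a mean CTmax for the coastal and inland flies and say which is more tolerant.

A quick run could put inflated temperatures in your abstract, even if those settings gave early knockdown times last spring. A threshold chosen at 38 °C may let through bubbles or flicker as the aquarium warms. One blip five minutes after coma adds 5 × 0.3 = 1.5 °C. Such blips probably matter more than overlooked twitches on ramps, though the evidence is slim, so check your own footage.

Today, film dead flies from 24 to 46 °C and take their highest 15-second activity total as the threshold. Subtract it from your live flies' 15-second totals, treating negatives as zero.

Tomorrow, plot activity against measured temperature and replay any endpoints stranded beyond the collapse. Be suspicious of a cluster at 46 °C, where filming ended.

Give most of your time to scoring flies from both populations by eye. Test whether automated minus manual values differ from zero and between populations.

If Friday comes first, offer only a provisional ranking and say that the absolute values may run high.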